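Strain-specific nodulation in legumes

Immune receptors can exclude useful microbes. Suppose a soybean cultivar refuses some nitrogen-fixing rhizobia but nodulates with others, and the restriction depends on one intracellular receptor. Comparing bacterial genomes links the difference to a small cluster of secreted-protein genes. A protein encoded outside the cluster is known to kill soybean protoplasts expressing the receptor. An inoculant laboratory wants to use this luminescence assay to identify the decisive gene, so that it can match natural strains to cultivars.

Begin by asking whether nodulating strains express the known trigger intact. A trigger shared by all strains leaves no association signal, and the cluster may instead supply a protein that dampens the response. Expressing that protein with only the receptor would reveal nothing.

Build both possibilities into the initial experiment. Clone each variable gene from accepted and excluded strains. Test every allele with the receptor to detect recognition, and with receptor plus trigger to detect protection. Keep trigger DNA constant, substitute neutral DNA for missing components, and include matching wells lacking the receptor.

For each protoplast preparation, calculate (S − D)/(B − D). Here B is luminescence with receptor only, D is that with receptor and trigger, and S is that with the candidate added to both. Suppression explains the difference when only the accepted strain's allele restores some signal and neither allele affects the baseline.

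The evidence for this design comes from a fungal pathogen and does not establish that mutualists behave likewise. Keep both tests, and check any hit against nodulation records.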